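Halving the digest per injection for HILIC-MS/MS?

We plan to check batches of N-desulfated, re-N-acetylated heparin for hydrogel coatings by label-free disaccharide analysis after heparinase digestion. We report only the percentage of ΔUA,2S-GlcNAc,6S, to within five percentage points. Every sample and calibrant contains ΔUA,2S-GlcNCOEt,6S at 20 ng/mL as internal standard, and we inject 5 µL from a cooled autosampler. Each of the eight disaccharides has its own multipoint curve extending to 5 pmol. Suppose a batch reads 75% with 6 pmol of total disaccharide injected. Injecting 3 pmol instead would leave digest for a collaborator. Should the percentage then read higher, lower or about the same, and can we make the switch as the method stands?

At 6 pmol total, a reading of 75% corresponds to 4.5 pmol of ΔUA,2S-GlcNAc,6S and 1.5 pmol shared among the other seven disaccharides. Halving gives 2.25 and 0.75 pmol. The 5 pmol limit applies to each analyte separately, so the main component is within range at both loads, and any curvature in its response is already represented in its calibration.

The internal standard contributes 100 pg per injection, or about 0.18 pmol. Its propionyl group places it 14 Da above the target, which the mass spectrometer readily distinguishes. It could carry some N-acetyl material as an impurity, but even 5% would supply only about 0.009 pmol, present equally in the calibrants. It could also compete with neighbouring analytes for ionization, but the calibrants contain the same amount and span the same target loads. With its concentration and the 5 µL volume fixed by the method, that relationship is preserved.

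The digest also carries salts and enzyme, which can suppress ionization or disturb HILIC peaks. Using less reduces that burden, and any effect shared among the analytes cancels in the percentage. Digestion bias is established before dilution and cannot change with it, while cooling limits evaporation and degradation in the vial.

The remaining route to error is loss of small peaks from the denominator, which would raise the result. Reaching 80% would require the minor components to fall from 0.75 to about 0.56 pmol, a quarter of their combined amount. Those nearest the detection limit contribute least to that sum, so a twofold dilution is unlikely to remove so much in an MS/MS assay.

The percentage should read about the same, close to 75%, and is very likely to stay well within the five-point tolerance. The switch to 3 pmol can be made with the method as it stands.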